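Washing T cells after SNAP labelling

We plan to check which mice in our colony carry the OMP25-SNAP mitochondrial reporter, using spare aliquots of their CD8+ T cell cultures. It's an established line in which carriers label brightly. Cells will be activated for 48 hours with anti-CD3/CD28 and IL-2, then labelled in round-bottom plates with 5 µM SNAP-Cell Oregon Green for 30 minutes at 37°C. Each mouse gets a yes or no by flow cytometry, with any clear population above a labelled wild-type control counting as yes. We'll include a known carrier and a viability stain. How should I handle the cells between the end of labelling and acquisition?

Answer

What matters after labelling is how much unreacted dye stays inside the cells. Oregon Green is a fluorinated fluorescein, charged at cytoplasmic pH, so free substrate leaves more slowly than a quick rinse allows. Activated blasts also have plenty of cytoplasm to hold it, and round-bottom wells retain some liquid after each spin. Repeated washes and a spell in warm medium deal with most of this. Whatever remains will also be in your labelled wild-type cells, and bright carriers should sit well above it.

Could you lose real signal during that time? The OMP25 portion anchors SNAP in the outer mitochondrial membrane, facing the cytosol, and the label is covalently attached. Retention therefore doesn't depend on membrane potential, as it does with some mitochondrial dyes. Efflux pumps can't remove the bound label, and half an hour is too short for protein turnover or division to erase a bright population.

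The cultures themselves will contain dying cells and clumps after 48 hours of stimulation, and both can look misleadingly green. Your viability stain and ordinary singlet gating cover that. Differences in blast size between mice may shift the background a little, which would matter for measuring mitochondrial mass but is very unlikely to flip a yes or no, especially with a known carrier alongside.

I'd use the standard washout. Spin at about 400 g for three to five minutes, remove the labelling medium and wash three times with 200 µL of warm complete medium. Resuspend in fresh medium and leave at 37°C for 30 minutes, then spin again to discard the dye that has come out. Rinse in PBS, apply your viability stain as usual and finish in cold flow buffer. Keep the plate cold and dark, and acquire within a couple of hours, reading live singlets in the FITC channel. I'm confident this will give you clear calls with the controls you already have.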